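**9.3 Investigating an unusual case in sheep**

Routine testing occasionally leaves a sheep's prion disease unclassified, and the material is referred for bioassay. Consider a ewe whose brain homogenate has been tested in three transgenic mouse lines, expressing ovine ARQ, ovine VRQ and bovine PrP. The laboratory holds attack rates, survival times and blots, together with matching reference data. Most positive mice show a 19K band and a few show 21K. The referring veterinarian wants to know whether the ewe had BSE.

Rank the lines by transmission efficiency, suspecting BSE when VRQ falls below both others. Efficiency is attack rate times a score for mean survival among positives: 1.00 under 200 days, dropping to 0.83, 0.67, 0.50, 0.33 and finally 0.17 at 200, 300, 400, 500 and 600 days. Bands alone mislead because recipients can give 21K from BSE and 19K from scrapie. Compare each brain with its own line's references, excluding BSE only when ranking and blots both indicate scrapie. This rule rests on limited goat evidence, so verify it with sheep references.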